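On a quick reading, I would take the sharp spectral peak from a degenerating mouse retina under urethane for an excellent recording. In fact, the anaesthetic slows the rhythm and narrows the peak, by an unknown mechanism. A filter designed from it is tuned too low and too tightly.

My other reading concerns Pseudomonas inside host cells. Inducing its fluorescent label with arabinose can reduce secretion and cytoplasmic spread, again without explanation, making normal bacteria look more like secretion mutants. In both cases, even the reference group has been treated.

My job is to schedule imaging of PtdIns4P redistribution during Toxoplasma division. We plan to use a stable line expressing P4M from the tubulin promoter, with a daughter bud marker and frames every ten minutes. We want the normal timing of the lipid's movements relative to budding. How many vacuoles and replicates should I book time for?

All my replicates would share a sensor that occupies the molecule being followed. If that shifts the process, repetition only measures the shifted version more precisely. P4M is my urethane or arabinose. It moves from an apical spot to the Golgi as division begins, and I would be calling that the lipid's normal itinerary.

But strongly expressed P4M often makes that spot, probably by tying up PtdIns4P. Small vesicles of dense granule cargo cluster there, and stay when the probe leaves. Normal growth won't warn me. My first booking is therefore for GRA3 cargo staining in probe-free parasites, the P4M line, non-binding P4M K568A and the weaker probe GOLPH3. I'll score at least 50 vacuoles in each of three replicates, noting cell-cycle stage. Then I'll size the time-lapse work from a pilot, using a probe and brightness that leave granules dispersed.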